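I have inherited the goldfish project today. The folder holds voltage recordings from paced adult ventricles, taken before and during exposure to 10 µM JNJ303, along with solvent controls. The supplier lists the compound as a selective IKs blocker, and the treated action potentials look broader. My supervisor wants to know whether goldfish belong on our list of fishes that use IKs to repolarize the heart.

The supplier's label describes mammalian channels. In zebrafish, this concentration hardly inhibits Kv7.1/KCNE1 and still broadens the action potential, probably through another target. Goldfish may differ, but broadening alone cannot put them on our list.

I need to know where the extra time appears. I will average about ten beats, measure durations at 25% and 80% repolarization, and compute APD80 − APD25 per heart, using the controls to allow for drift. Losing IKs should stretch that interval and lower APD25/APD80.

Shape cannot separate IKs from IKr, so I also need new recordings. I will suppress IKr with 10 µM E4031 for 30 minutes, check that duration has settled, and add JNJ303 on top. With less repolarization reserve, an IKs blocker should have a larger effect.

Since I cannot borrow potency from another species, I will voltage clamp oocytes expressing goldfish Kv7.1 with and without goldfish KCNE1. I will credit IKs if waveform, reserve and potency agree. An early delay that E4031 fails to amplify would suggest another target, leaving the role of IKs open.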